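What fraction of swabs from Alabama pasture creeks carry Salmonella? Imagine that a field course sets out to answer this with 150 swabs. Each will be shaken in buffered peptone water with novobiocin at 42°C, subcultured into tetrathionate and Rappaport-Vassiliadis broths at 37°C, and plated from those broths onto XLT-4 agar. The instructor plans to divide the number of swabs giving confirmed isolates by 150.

A positive record arises only when Salmonella grows in the first culture, comes through a selective broth, and forms a recognizable colony. A negative record therefore means either absence or failure along the way.

Among N swabs, let B be those confirmed through a broth, D those recoverable only by plating the first culture directly, and U those carrying Salmonella that every route misses. The true fraction is (B + D + U)/N, whereas the instructor would report B/N.

In southeastern US creek swabs under these conditions, both broths do miss Salmonella, and D/(B + D) can be about a fifth or more. At one fifth, B/N is only four fifths of the recoverable fraction.

Measuring D requires bypassing the broths. At biosafety level 2, streak each peptone water culture onto XLT-4 when inoculating the broths, and incubate at 37°C for 24–48 hours. Wherever both broths are negative, purify suspect colonies from that plate and confirm them with Salmonella antiserum. Each confirmed swab adds one to D.

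Because U remains unknown, report (B + D)/150 as the fraction positive by culture.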